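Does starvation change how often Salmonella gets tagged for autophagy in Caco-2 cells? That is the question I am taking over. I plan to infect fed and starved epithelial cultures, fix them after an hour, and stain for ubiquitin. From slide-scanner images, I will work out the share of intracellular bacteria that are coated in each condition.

My antibody will also label the cytosol around each bacterium, so poor contrast could pass for reduced tagging. Reports on Legionella in U937 cells conflict, with one lab describing hidden coats and others seeing them plainly. For Caco-2 cells, I need my own check.

I will image a known coat-producing infection and a secondary-only slide beside both conditions, at one nonsaturating exposure. If the ubiquitin antibody's background swamps that positive control, isolated bacteria and vacuoles might stain more clearly. If coats stand out and both conditions have similarly low background, I will count intact cells.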